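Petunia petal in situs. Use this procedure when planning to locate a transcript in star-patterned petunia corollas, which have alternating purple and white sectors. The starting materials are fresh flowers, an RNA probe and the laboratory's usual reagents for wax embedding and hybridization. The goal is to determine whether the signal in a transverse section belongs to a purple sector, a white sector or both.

The key precaution is to examine slides before dewaxing. In snapdragon flowers prepared for in situs, water-soluble magenta and yellow pigments can remain visible in wax and then disappear during dewaxing and later treatments. That finding has only thin support and may not carry over to petunia, so let your own slides show whether there is colour to record.

1. Photograph the fresh corolla and mark where you will sample. This records the overall pattern, although it does not show the individual slice that will carry the signal.
2. Fix and embed pieces that straddle a sector border, and cut across it. Each section then contains both kinds of tissue.
3. View the sections with the wax still in place. Do not skip this on the grounds that anthocyanin dissolves in water and alcohol, because that reasoning can put the loss several steps too early.
4. Photograph any colour straight away. The image shows the same cells that you will probe, and it cannot be taken once the colour is gone. If no colour shows, use the fresh photograph for general orientation.
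5. Record the slide and section for every image, so that you can find the same tissue after detection.
6. Check any border that you intend to treat as exact, since faintly pigmented tissue may have been extracted and now look white. Divide one flower along its midline, hand-section one half fresh, and carry the other through this protocol to wax sections. With the wax on, compare the limits of strong and faint colour at mirror-image positions, allowing for section thickness and shrinkage.
7. Dewax and hybridize as normal, because the photography requires no change to the chemistry. Score each developed section with its earlier image beside you as a guide to the purple sectors.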